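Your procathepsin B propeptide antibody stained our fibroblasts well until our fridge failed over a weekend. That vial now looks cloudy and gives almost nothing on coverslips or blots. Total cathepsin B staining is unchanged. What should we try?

That vial has most likely spoiled, and I would replace it. Cloudiness after a warm spell usually means microbial growth or aggregated protein. Losing signal on both coverslips and blots, while total cathepsin B staining holds up, points to the antibody rather than your cells. Most antibodies survive a weekend at room temperature, so contamination is my first suspect, especially if the vial contains BSA without azide. Aggregation is more likely if the fridge overheated or froze as it failed.

While you wait for a replacement, spin the vial at about 15,000 g for 10 minutes at 4°C. Try the supernatant on a blot of lysate that worked before, overnight at 4°C, at your usual concentration and at five times that. Spinning removes debris but won't restore damaged antibody, so I wouldn't use any recovered signal for quantification. Discard the vial if it smells or clouds again.

The quickest decisive check is to run a fresh vial, or an aliquot stored elsewhere, beside the old one on strips of the same blot. Procathepsin B should appear at roughly 40 to 46 kDa. If only the fresh antibody finds it, you have your answer. If both fail, replace the secondary, particularly if it shared the fridge and differs from the one used for total cathepsin B.

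In the meantime, you can follow processing by blotting with the total antibody, which should distinguish the precursor from the mature single chain at about 30 kDa and the heavy chain at about 25 kDa. The precursor may need a longer exposure.

Ask for the same lot if it is available, and otherwise titrate the new one on spare coverslips. If the datasheet allows freezing, store aliquots of at least 10 µl in a freezer without automatic defrost. Keep one working aliquot at 4°C with 0.02% sodium azide, but leave azide out of HRP secondary solutions because it inhibits the enzyme.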